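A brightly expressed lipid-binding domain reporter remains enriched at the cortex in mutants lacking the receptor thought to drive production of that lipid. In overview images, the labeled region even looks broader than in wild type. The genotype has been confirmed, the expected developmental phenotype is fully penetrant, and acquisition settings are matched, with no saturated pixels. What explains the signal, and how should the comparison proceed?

The likeliest explanation is receptor-independent background from a highly expressed probe. GFP:Grp1[PH], for example, can stay enriched and even spread at Drosophila embryo poles without Torso. It may bind other lipids when PIP3 is scarce, though that is unproven. Cortical enrichment alone doesn't demonstrate lipid production, and losing a sharp peak can make the remainder look broader.

Altered geometry comes next, since folds or a flatter cortex change how much membrane each pixel contains. The lipid could also really persist, through another source or because the receptor normally restricts it.

1. Coexpress a spectrally distinct membrane marker and use the dimmest usable reporter, matched between genotypes.
2. Compare single optical sections at matched stage, depth and orientation, starting before the phenotype appears. Overview projections can exaggerate width.
3. Follow membrane-to-cytoplasm ratios in individual cells over an aligned time course, averaging per specimen, because one time point can miss a decrease. For Torso loss in pole buds, align and test at cycle 10 metaphase. Otherwise, choose the time from a separate pilot.
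4. Subtract background and plot the reporter-to-marker ratio along the cortex. Measure peak, integrated signal and width blind, starting with 10 to 15 specimens per genotype. Don't scale each profile to its own maximum.
5. Test specificity with a binding-dead reporter and by inhibiting or depleting the lipid-producing enzyme.

The reporter-to-marker ratio is the quickest discriminator, because broadening that disappears after normalization indicates geometry. Signal that survives effective lipid depletion is probe background, so switch to an independent sensor. If the broader domain survives normalization, requires the enzyme and appears with a second sensor, take it seriously: the receptor may confine or suppress the lipid, and the model needs revising.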